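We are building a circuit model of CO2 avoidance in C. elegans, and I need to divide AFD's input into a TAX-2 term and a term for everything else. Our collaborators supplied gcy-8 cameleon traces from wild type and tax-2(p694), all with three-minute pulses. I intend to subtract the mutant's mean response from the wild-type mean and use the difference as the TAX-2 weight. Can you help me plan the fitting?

These traces arise as AFD's calcium dips at CO2 onset, rises later, and spikes on removal, and your mutant set comes from animals missing part of the tax-2 promoter. They cannot be assumed to represent AFD without TAX-2. The late rise increases in p694 but vanishes in the null tax-2(ot25), so your subtraction would give that component the wrong sign.

First, request ot25 recordings with the same sensor, alongside p694. Warn your collaborators that gcy-8 is weaker in the null. They should genotype dim worms, extend exposures, and collect wild type at those settings.

Second, replace the mean, which lets dip and rise cancel, with three values of (Rf − R0)/R0. With onset at zero, the R0 and Rf windows in seconds are −30 to −10 and 10 to 30 for the dip, −30 to 0 and 150 to 180 for the rise, and 164 to 172 and 188 to 196 for the spike.

Finally, fit your second term to the response remaining in the null, allowing for its greater noise. Treat the weights as provisional, because the allele difference is unexplained and could involve other neurons. AFD-specific rescue would help test that.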